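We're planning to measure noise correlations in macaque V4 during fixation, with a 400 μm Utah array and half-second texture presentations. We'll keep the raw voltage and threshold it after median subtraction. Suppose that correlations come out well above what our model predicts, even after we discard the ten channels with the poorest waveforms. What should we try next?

Discarding channels judges each sensor alone, whereas your statistic concerns pairs. When many sensors pick up one disturbance, each can look healthy while a minority of its events are duplicated elsewhere. Your retained electrodes could all carry such duplicates, raising correlations and leading you to reject a sound model.

Shared background can outlast median subtraction and drive electrodes 400 μm apart over threshold together, with no obvious change in waveforms. The evidence is sparse, so test your own pairs: coincidences within ±0.5 ms should run near 3% at 30 spikes/s.

If many exceed chance, return to the voltage and whiten across channels before thresholding. Let a first ZCA pass identify events above 3σ, leave them out of a second covariance estimate, and whiten with that estimate instead. Redetect at about −6σ, verify that the excess has receded, and compare correlations at matched rates, since losing spikes also lowers them.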